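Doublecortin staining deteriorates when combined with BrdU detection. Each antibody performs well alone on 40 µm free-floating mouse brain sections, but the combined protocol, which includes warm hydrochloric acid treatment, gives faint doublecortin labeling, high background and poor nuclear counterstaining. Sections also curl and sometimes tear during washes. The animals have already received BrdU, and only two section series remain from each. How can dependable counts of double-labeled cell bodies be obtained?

The acid is almost certainly damaging the doublecortin epitope and the tissue, so stain for doublecortin first and fix that signal before denaturing. Pilot this on spare BrdU tissue or a few sections from one series.

- Complete the doublecortin primary and secondary steps, using a robust dye such as Alexa 568, then postfix in 4% paraformaldehyde for 15 minutes.
- Treat with 2 N HCl at 37°C, comparing 15, 20 and 30 minutes, and keep the shortest time that matches your BrdU-only counts.
- Neutralize in 0.1 M borate, pH 8.5, for 10 minutes, wash well and reblock before anti-BrdU. Use cross-adsorbed secondaries to limit background.
- Move sections in mesh inserts, or dry them onto charged slides before the acid if they still tear.

Weak DAPI is expected because it binds denatured DNA poorly, and you only need it to outline the layers.

If doublecortin remains faint, develop it with tyramide before the acid, since the deposit is covalently bound. Alternatively, replace the acid with 10 mM citrate, pH 6, at about 95°C for 20 minutes.

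Run one series with groups processed together and keep the other in reserve. Count blind in confocal stacks, requiring doublecortin cytoplasm around a BrdU nucleus in consecutive planes, and check that both labels reach the middle of the section.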